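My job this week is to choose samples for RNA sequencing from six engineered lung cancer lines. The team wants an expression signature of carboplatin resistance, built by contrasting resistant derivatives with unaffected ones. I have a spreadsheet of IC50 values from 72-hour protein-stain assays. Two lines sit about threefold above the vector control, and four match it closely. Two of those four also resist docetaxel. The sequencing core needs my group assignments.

The signature will depend on these labels, and I can't yet trust "unaffected." Some carboplatin resistance shows by day three, but even a large difference can emerge only later, probably because fatally damaged cells are slow to disappear. If resistant lines land in my reference group, I could cancel out the genes we're seeking. Neither the close agreement nor the docetaxel shifts establish that the carboplatin plates ran long enough.

Before assigning groups, I'll put all six lines and the vector control through paired 72-hour and 120-hour treatments on three separate occasions. I need sparse seeding so controls keep growing, a dose series reaching lower, and a baseline plate. Each line gets normalized to its own untreated wells, and its IC50 gets divided by the vector's at the same duration.

A line that separates late moves to the resistant group once growth correction and a colony assay support it. Lines that stay near 1 become references. Support for hidden resistance is slim, so all four may stay put. I'll freeze pellets now and send the assignments afterward.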